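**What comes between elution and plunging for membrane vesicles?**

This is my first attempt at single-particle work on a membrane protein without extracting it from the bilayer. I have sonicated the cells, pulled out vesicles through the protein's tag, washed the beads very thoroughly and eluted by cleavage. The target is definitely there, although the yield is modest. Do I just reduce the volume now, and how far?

**Best answer**

You will want about 30 µl eventually, but put size exclusion in between. People skip it because vesicles just come out in the void. That is exactly why it works: anything small enough to explore the pores gets left behind. Such material probably explains why well-washed preparations can still give murky micrographs, and the column can make contrast and particle spread much better. A spin concentrator is no dependable replacement, as contaminants above its cutoff accumulate too.

Keeping everything cold, take the eluate down to 0.5 ml in a 100 kDa unit and pellet aggregates for 2 minutes at 10,000g. Run the supernatant through a Superose 6 Increase 10/300 in your elution buffer. Combine the void fractions, generally around 8.5–9 ml, concentrate to the final volume and plunge straight away. Tiny vesicles may run later, so save the other tubes.

This has not been established across many targets. Try grids from both sides of the column, with comparable vesicle density and ice, and drop the step only if the direct eluate looks and averages equally well.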